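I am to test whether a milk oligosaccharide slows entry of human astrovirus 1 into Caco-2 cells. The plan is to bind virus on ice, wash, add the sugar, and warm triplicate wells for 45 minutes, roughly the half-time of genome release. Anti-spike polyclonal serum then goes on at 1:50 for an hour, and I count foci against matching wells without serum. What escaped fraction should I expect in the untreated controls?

The obvious worry is that the sugar competes for attachment, but it arrives only after binding and washing.

I am less easy about taking a time from one kind of measurement and using it in another. When a process is timed by interrupting it, the answer depends on the interruption as well as the process. If the stopping treatment can still act on something already under way, an early step may appear to finish after a later one.

Here the serum is the interruption, and the borrowed time belongs to uncoating. My instinct says that uptake comes first, so at least half the virus should be safe by 45 minutes. For this system that is wrong. Genome release is half complete at about 43 minutes, yet half-escape takes about an hour with a monoclonal and two hours with polyclonal serum. Concentrated antibody may hinder entry that has already begun, though that is untested. So I should expect well under half, perhaps too few foci for any effect of the sugar to show.

The interval has to come from an escape curve with my own virus, cells and serum. Before using any sugar, I will warm vehicle-only wells for 0, 30, 60, 120, 180 and 240 minutes, keeping the serum dilution, exposure and temperature fixed. Time zero should give almost no foci, and I will go longer if counts are still rising. Then I will divide by the no-serum counts and run the experiment where that fraction reaches 0.5, probably near two hours.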